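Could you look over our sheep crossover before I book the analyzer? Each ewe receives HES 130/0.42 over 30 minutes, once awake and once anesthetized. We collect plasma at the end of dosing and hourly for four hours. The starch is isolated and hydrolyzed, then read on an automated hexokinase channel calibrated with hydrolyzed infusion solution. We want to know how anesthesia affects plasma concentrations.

Reserve part of every hydrolysate for a manual o-toluidine assay, and make that your reported concentration in both periods.

Your analyzer responds only to glucose without hydroxyethyl groups. The share of such units falls in circulating HES, probably because lightly substituted material is removed first. Most of that fall occurs during dosing. O-toluidine counts substituted units too, so anticipate readings about 15–30% above the analyzer's, from the first draw to the last.

1. Carry plasma and infusate standards through the same alkali digestion, ethanol precipitation, acid hydrolysis and neutralization.
2. Confirm that the assays agree on ice-cold blank plasma, spiked with infusate and processed at once. Never align them using the end-of-dosing draw, which already carries most of the bias.
3. Estimate the degree of substitution as 1 − U/T, with U and T being unsubstituted and total glucose.
4. Within each period, compare infusate with first draw, then examine later drift separately.

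The expected gap comes from limited work in pigs. Your paired readings will show its size in awake and anesthetized sheep.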